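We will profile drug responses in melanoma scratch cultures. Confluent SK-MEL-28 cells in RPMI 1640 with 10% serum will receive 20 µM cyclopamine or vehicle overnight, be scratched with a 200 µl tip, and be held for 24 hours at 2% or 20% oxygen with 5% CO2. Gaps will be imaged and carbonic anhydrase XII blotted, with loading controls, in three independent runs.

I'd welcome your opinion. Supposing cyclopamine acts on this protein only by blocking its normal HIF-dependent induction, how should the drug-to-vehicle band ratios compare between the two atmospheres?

The comparison requires 2% oxygen to activate HIF appreciably, so it is worth asking whether that is low enough. It should be. HIF-1α accumulates as oxygen falls below roughly 5%, and a confluent monolayer's respiration lowers oxygen at the cells further still. Twenty-four hours also allows time for carbonic anhydrase XII protein to build up.

Under your assumption, cyclopamine removes only the HIF-dependent share of the band. That share is small at 20% oxygen and larger at 2%, where the vehicle band rises and the treated band stays nearer baseline. For illustration, fully blocking a threefold induction would give a ratio of about 0.33.

The loading-corrected drug-to-vehicle ratio should therefore be near 1 at 20% oxygen and clearly lower at 2%.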